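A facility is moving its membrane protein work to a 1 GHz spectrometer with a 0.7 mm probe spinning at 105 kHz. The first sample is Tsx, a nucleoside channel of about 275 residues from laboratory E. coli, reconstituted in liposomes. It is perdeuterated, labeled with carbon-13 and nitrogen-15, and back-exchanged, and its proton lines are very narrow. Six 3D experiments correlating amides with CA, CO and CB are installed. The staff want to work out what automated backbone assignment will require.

Every peak in the installed experiments has three coordinates: H, N and one carbon. Assignment requires grouping peaks with the same H and N, then matching one group's own carbons to another's preceding-residue carbons.

Suppose there are n amides, and any two coincide with probability p. Treating coincidences as independent, the chance that an amide stands alone is (1 − p)^(n − 1). A better instrument can lower p, but the exponent remains near 270. When two amides coincide, their two CA and two CO shifts allow four combinations, of which only two are real.

Likewise, if an unrelated carbon matches with probability q, one shift offers about nq false neighbors. Two roughly independent shifts reduce this to about nq², provided we know they belong together. Amide overlap removes exactly that knowledge.

Two remedies follow. One records both carbons in a single peak: 4D (H)COCANH supplies CO(i) and CA(i), while (H)(CO)CACONH supplies CO(i−1) and CA(i−1), each at amide i. The other dispenses with carbon matching: 3D (H)N(CA)(CO)NH supplies N(i−1), while (H)N(CO)(CA)NH supplies N(i+1).

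Both address the same ambiguity, so one complete pair should capture most of the benefit. The staff should therefore schedule eight spectra at the outset, anticipating perhaps a quarter of the sequence from six and about half from eight.

They should begin with (H)CANH, gauge the longer experiments in short trials, and select the 4D pair if sensitivity permits, possibly with nonuniform sampling. After defining the experiments in FLYA, they should perform ten runs using a population of 50, 15,000 iterations, and tolerances of 0.07 ppm for hydrogen and 0.4 ppm for heavier nuclei. Shifts need at least 80% agreement, and residues count only in stretches of two or more, each with at least two assigned backbone atoms.

This argument is idealized, and the coverage estimates are tentative. Rerunning peak-list subsets will locate the actual plateau, where manual extension should take over. Every automated stretch still needs confirmation in the spectra.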